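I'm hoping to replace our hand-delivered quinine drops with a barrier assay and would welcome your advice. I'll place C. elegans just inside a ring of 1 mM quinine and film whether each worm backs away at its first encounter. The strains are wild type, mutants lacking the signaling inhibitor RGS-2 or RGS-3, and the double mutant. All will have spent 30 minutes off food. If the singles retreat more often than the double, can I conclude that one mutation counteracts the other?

Most people would begin by matching the wait, as you have, but these strains change on different schedules. In drop assays, each single mutant avoids 10 mM quinine poorly at 10 minutes off food. By 30 minutes, it avoids that dose normally and is hypersensitive to 1 mM. The double needs about 45 minutes to become equally hypersensitive and 60 to avoid the strong dose normally. If barriers work similarly, you would mistake a delay for suppression.

Prepare 1 mM, 10 mM and buffer rings. Move well-fed young adults off food and test all four strains at 10, 30, 45 and 60 minutes. Use at least 40 fresh worms per condition across three days. Keep recordings brief so that encounters fall near the intended time, and look for the double catching up.

*Does anyone know why they start out so unresponsive?*

The cause is unsettled. Excess signaling might temporarily block sensory neuron output, and the double's extra lag could also reflect genetic background. One wait can mislead either way, so prepare rings for all four.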